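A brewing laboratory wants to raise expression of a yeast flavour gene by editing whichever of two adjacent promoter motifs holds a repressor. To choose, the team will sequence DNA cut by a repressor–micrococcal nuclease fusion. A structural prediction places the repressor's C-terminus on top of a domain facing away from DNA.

**Should they shorten the linker for more precise cuts?**

No. From that distant terminus, the nuclease might stop cutting altogether, making occupied motifs look empty. Even on flexible termini, shortening tends to change little.

**What should they build?**

They should use the established linker of about 33 residues, including triple FLAG, and consider tagging the N-terminus for another pattern.

**How can they check the choice?**

They should confirm calcium-dependent cleavage against free nuclease before choosing edits. Evidence covers few proteins, so any short linker should be tested alongside the long one.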